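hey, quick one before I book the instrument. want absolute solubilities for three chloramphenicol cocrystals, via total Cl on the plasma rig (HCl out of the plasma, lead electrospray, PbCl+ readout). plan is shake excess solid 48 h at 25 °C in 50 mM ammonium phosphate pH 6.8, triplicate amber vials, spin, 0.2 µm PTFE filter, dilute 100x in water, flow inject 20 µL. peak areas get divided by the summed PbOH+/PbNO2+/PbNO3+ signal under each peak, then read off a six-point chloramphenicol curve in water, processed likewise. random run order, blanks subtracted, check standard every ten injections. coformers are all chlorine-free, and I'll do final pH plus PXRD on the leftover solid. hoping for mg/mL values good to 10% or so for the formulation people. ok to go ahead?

For 10% absolute accuracy, chlorine has to give the same normalized response in the samples as in the standards, and the liquid has to represent the intended solid.

The solubility side is mostly covered. A cocrystal may convert to plain chloramphenicol over 48 hours, but PXRD should reveal that, and final pH will show whether a coformer overwhelmed the buffer. Amber vials limit photolysis, and hydrolysis should be slight at pH 6.8. Chlorine-free coformers add no signal, while appreciable loss on PTFE is unlikely from solutions at mg/mL levels.

The buffer is the less visible problem. After dilution, samples still contain 0.5 mM phosphate, whereas the standards contain none. Taking chloramphenicol solubility as roughly 2.5 mg/mL, the injected chlorine is roughly 0.15 mM, so phosphate is in excess, and flow injection delivers both together. The plasma should convert it to phosphorus oxyacids, which can react strongly with the lead reagent ions, diverting them into phosphate species and changing the yield of PbCl+. Water check standards would pass throughout, and blank subtraction cannot correct a change in slope.

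Dividing by the summed reagent signal under each peak is a real defense, because it should cancel spray fluctuations and simple reagent depletion. It works fully, however, only if PbCl+ and that sum fall in proportion. The three reagent ions need not react equally with HCl or phosphoric acid, and PbCl+ may itself be consumed. The correction might be adequate, but nothing in the planned run would show whether it was, and all three cocrystals could share the same bias.

I am fairly sure phosphate will disturb the raw signal, and less sure that the error left after normalization would exceed 10%. That risk justifies one inexpensive change: prepare the curve, blanks and check standards in the same buffer diluted 100-fold, giving 0.5 mM ammonium phosphate, instead of water. With that done, book the instrument, and the values have a good chance of meeting the formulation group's target.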